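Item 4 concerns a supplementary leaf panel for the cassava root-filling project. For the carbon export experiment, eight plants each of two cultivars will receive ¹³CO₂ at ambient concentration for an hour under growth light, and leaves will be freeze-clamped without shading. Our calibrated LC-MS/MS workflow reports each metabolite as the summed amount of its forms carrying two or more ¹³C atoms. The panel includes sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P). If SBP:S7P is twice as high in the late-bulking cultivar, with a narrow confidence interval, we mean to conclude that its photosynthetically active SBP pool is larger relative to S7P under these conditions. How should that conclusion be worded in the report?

The conclusion rests on treating the measured SBP as SBP that takes part in photosynthesis. A leaf could hold a substantial store outside the Calvin–Benson cycle, in another compartment or in nonphotosynthetic cells. If that store differed between cultivars, total SBP:S7P could double, with excellent precision, while the active pools remained identical.

The workflow, however, counts only molecules carrying at least two ¹³C atoms. An inert store would contribute through natural abundance alone, which places about 0.24% of a seven-carbon compound in that class. It would have to be roughly forty times the active pool to add even 10% to the signal. Slow exchange could label some material outside the cycle, but explaining a twofold difference this way would require a newly made store comparable to the working pool, and nothing stated points to one.

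Unequal labelling rates are the next consideration. Cycle intermediates turn over in seconds to minutes, so an hour is ample for both cultivars to approach high enrichment. Recycled unlabelled carbon may lower that enrichment, but even at 60%, random labelling leaves about 98% of seven-carbon molecules above the threshold. Summing the labelled forms therefore makes the result insensitive to plausible differences in enrichment.

SBP responds rapidly to darkness and to changes in CO₂, but ambient concentration, growth light and unshaded freeze-clamping preserve the state of interest. Calibration accounts for the different responses of the two analytes. Finally, a higher ratio could reflect more SBP or less S7P, and the proposed claim already accommodates both by being relative.

The intended conclusion can be stated with confidence if the result is obtained: “Under the growth light and ambient CO₂ conditions tested, the photosynthetically active SBP pool was twice as large relative to S7P in the late-bulking cultivar (95% CI [limits]; eight plants per cultivar), with active pools measured as forms carrying at least two ¹³C atoms after one hour of ¹³CO₂ labelling.”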